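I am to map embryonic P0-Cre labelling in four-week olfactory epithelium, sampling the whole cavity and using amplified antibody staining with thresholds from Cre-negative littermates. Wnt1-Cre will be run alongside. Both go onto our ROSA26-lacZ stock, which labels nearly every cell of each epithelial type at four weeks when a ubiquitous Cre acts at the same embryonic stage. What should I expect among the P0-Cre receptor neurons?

Amplification background is the obvious worry, but the littermate thresholds cover that.

More interesting is that both maps rest on one reporter. If it couldn't display some cell type, they would have matching holes and seem to confirm each other. CAG-CAT-EGFP can do this, leaving receptor neurons blank among labelled neighbours with either driver. Labs differ on that, so it is something to check in a given stock.

For such a hole to appear, though, the reporter must fail to recombine at the relevant stage or fail to show in the mature cell. Ours passes on both counts, in every type I will score, and my drivers act early. I expect a subset of labelled neurons with P0-Cre, in scattered clusters. I'll use the single reporter and record fractions by animal and cell type.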